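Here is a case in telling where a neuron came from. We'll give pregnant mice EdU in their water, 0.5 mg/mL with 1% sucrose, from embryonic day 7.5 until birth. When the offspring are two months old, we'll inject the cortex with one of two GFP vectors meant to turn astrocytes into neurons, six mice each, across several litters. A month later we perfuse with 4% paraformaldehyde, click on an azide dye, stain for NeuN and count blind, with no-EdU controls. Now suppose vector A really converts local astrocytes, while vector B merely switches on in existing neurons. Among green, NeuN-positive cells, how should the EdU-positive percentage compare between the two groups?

Think about what each cell experiences. A cortical neuron's progenitor makes its last DNA between roughly embryonic days 11 and 17, well inside your window. Each drink gives the embryo a short exposure, but these recur over successive cell cycles, so most neurons should be born labelled. They never divide again, and they still hold that EdU at three months.

The main concern is that astrocytes descend from progenitors that also took up EdU. However, cortical astrocytes expand mostly after birth, when free EdU has cleared, and each division halves their average label. Roughly three to five divisions would leave an eighth to a thirtieth, typically faint or patchy. Some that stop dividing early will stay positive, but to erase your contrast, most would have to remain about as readily scored as neurons. That is unlikely. Conversion adds no new label, and any division after injection dilutes it further. You can measure this overlap in Sox9-positive cells in the same sections, using the same threshold.

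The progenitors also have to tolerate EdU, which can stall replication and kill dividing cells. A dam drinking about 5 mL receives roughly 80 mg/kg daily, spread over many drinks, so check litter size and cortical thickness. Some cell loss would affect both groups, though, and surviving neurons would have to be largely unlabelled to remove the difference. Neighbouring GFP-negative neurons will show you the labelling actually achieved.

I would expect a much higher EdU-positive percentage with vector B, close to that of the surrounding neurons and probably a large majority. Vector A should give a low percentage, near that of local astrocytes and not necessarily zero. If A also switches on in some existing neurons, its value will fall between those two references. The comparison should distinguish the two origins at the population level.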